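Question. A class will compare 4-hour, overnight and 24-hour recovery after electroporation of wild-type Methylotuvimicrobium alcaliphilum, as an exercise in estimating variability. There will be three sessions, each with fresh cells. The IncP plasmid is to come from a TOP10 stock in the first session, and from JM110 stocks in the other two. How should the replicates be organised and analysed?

Model answer. Replicates must receive equivalent material, and a shared sequence does not guarantee that. Plasmids inherit methylation from whichever cell copies them, and a new host may tolerate only certain patterns. A change of producer can thus masquerade as random variation.

Here only the first session has DNA with Dam and Dcm marks. The other two can be expected to give no colonies at any recovery time, dragging down the means and inflating the apparent day-to-day scatter. No analysis could rescue them.

For M. alcaliphilum, all the plasmid should come from Dam⁺ Dcm⁺ E. coli, whose marks probably protect it from cutting. Divide one TOP10 preparation among the sessions, and run every recovery time and a no-DNA control in each. Calculate colonies / (micrograms × fraction plated), and compare times within sessions. Check yields beforehand, because the native plasmid may separately hinder IncP vectors, and consider a cured recipient if counts are too low.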